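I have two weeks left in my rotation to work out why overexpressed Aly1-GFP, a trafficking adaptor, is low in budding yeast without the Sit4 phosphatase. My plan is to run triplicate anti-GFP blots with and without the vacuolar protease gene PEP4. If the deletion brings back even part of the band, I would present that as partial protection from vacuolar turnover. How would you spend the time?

Spend the first days at the microscope. In sit4Δ yeast, overexpressed Aly1-GFP recovers in only some cells after PEP4 deletion, which a blot will miss however often you repeat it. Even strong recovery would not locate turnover. In the same background, the paralog Aly2 rebounds strongly in the cytoplasm, with no GFP collecting in vacuoles.

Grow wild type, sit4Δ, pep4Δ and the double mutant carrying your fusion. Mark vacuoles with the dye CMAC at 15 μM, and score each cell for brightness and for whether its GFP lies inside the stain. A vacuolar claim needs that entry plus Pep4-dependent breakdown, for which you would first try blotting for released GFP near 27 kDa.

If the bright cells glow in the cytoplasm, use week two to measure mRNA and to follow decay after stopping translation with 0.1 mg/mL cycloheximide. In the double mutant, ALY1 mRNA rises while bulk Aly1 decay does not slow, so extra synthesis could be part of the explanation.

With that outcome, present increased abundance in a subset of cells, and take "protection from vacuolar turnover" off the slide.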